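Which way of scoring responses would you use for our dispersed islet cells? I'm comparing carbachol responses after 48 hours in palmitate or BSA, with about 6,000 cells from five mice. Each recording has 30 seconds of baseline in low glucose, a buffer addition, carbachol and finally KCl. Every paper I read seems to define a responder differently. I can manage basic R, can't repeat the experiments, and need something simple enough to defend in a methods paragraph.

I'd call a cell a responder when its carbachol rise exceeds both its own baseline noise and a minimum set from your buffer additions.

Use background-subtracted F/F0, or the ratio for Fura-2, with a three-point running mean. For each addition, subtract the preceding 15 seconds' median from the peak, using equal windows for buffer and carbachol, say 60 seconds. Require a rise above both three baseline standard deviations and that recording's mean buffer rise plus three standard deviations. Check that buffer responses are similarly rare in both groups, and inspect about 50 traces blind to treatment. If buffer traces contain real transients, these can inflate the cutoff and hide responders. In that case, cap it at one fixed value above BSA buffer noise but below clear responses, and report buffer rises above that cap separately.

Use KCl-responsive cells as the denominator, but report exclusions by treatment, since palmitate may blunt that response too. If exclusions differ, repeat with all cells. For the same reason, avoid normalizing to KCl.

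Calculate percent responding per mouse and treatment, then run a paired t-test, assuming each preparation was split. Your n is five. Compare amplitudes too, as responses can shrink without disappearing, and confirm that the conclusion survives stricter and looser cutoffs.

Your methods could read: "KCl-responsive cells were classified as responders when their carbachol-evoked rise exceeded both three baseline standard deviations and the mean + 3 SD of buffer responses in the same recording [capped at X, if used]. Percentages were compared by paired t-test, with mouse as the experimental unit."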